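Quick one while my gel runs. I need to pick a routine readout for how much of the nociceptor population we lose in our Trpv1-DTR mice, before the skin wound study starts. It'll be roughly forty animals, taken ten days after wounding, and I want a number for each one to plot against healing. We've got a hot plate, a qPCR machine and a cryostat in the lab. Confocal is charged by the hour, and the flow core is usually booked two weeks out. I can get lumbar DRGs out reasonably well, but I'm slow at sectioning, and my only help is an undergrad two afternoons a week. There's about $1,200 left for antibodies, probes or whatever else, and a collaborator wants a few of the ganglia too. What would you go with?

I'd use qPCR on lumbar DRGs. It gives you a number per mouse without sectioning, and forty samples should fit your budget with SYBR reagents and TRIzol extraction.

Pool the same ganglia from every animal, such as L3 to L5 on one side, and freeze them immediately on dry ice. Those levels suit a hindpaw wound; for back skin, take the matching thoracic levels if you can. Reverse transcribe equal amounts, around 100 to 200 ng, and run Trpv1, Calca and two reference genes such as Hprt and Ppia in duplicate. That is about four 96-well plates, which your undergrad could handle. Express each mouse relative to wounded, DT-treated, DTR-negative littermates, since wounding itself can shift these transcripts.

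The result measures remaining transcript, so it is only a proxy for neuron number. Fix the opposite ganglia from three or four mice per group for TRPV1 staining in case you need cell counts, and offer your collaborator that side from the others. Ask how they want them preserved before you start.

The hot plate makes a useful free check of ablation before wounding. Use about 52°C with your approved cutoff, often 30 seconds. Well-ablated mice tend to hit the cutoff, so it will not rank them well. Section counts are better if you must report the percentage of neurons lost, but are too slow for all forty, and flow adds dissociation bias as well as the wait.

Try the extraction on a couple of spare mice first, with glycogen as a carrier because the pellets are tiny. When you plot against healing, mark the groups separately, as two clusters can look like a graded relationship.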